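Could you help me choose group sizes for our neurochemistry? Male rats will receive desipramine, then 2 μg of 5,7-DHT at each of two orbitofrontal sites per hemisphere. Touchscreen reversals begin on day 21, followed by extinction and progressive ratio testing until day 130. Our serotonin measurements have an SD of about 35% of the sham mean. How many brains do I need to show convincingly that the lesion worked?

The usual approach is to assay the behavioral rats at the end, but by day 130 there may be no deficit to detect. Local infusion largely spares the raphe neurons, and their axons probably regrow. Plan on orbitofrontal serotonin being about 20% of sham on day 21 and about 100% on day 130. Extra brains cannot reveal a difference that has gone.

1. Add a verification cohort with identical surgery and its own shams, matching anesthesia and feeding to the main groups.
2. Collect it on day 21, as reversals begin.
3. Size each group as 16 × (SD/difference)² + 1. Here, 16 × (35/80)² + 1 rounds up to five, so allow six for attrition.
4. Compare raw serotonin, noradrenaline and dopamine concentrations with shams, in both target and neighboring cortex.
5. Add another collection if your extinction or progressive ratio conclusions require continued depletion.

Report the day 130 assay as a description of recovery, and keep rats with normal values in the analysis. These planning figures rest on limited evidence, so check them against your own collections.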